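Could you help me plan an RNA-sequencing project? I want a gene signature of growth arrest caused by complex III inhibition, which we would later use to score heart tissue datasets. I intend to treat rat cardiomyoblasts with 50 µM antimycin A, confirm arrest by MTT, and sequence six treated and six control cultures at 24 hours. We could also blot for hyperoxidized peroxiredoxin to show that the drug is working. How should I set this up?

Compare antimycin A lots before you pay for sequencing. In rat cardiomyoblasts at your dose, some lots arrest growth and others leave it largely intact. Arresting material also induces much more ATF4, CHOP and HO-1, so your signature would depend on the bottle. Six cultures treated from one vial cannot reveal this. Neither can your blot, because both kinds of lot raise peroxiredoxin hyperoxidation similarly.

1. Obtain several lots from different suppliers, and record their lot numbers.
2. Reserve one batch of fetal bovine serum, since limited evidence indicates that serum batch also affects growth under this drug.
3. Seed 5 × 10^4 cells per well in 12-well plates, in DMEM with 10% serum. Take baseline readings after 24 hours.
4. Treat four wells each with DMSO, 10 µM rotenone as an arrest control, or 50 µM of each lot. Set up matching plates for each readout and for RNA.
5. Read MTT at 24 and 48 hours. It also reflects metabolism and cell mass, so count DAPI-stained nuclei and label parallel wells with 10 µM BrdU for the final 30 minutes. Freeze the RNA samples at 24 hours.
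6. Report growth for each lot separately.
7. Follow up on the target. For lots that disagree, the first thing to try is titrating each against oxygen consumption and testing an unrelated complex III inhibitor, such as myxothiazol. Don't discard a lone arresting lot, as it might be inhibiting more completely. Uniform arrest calls for another serum batch and inhibitor, while uniform growth calls for confirming respiratory inhibition before you claim tolerance.

Then spread your sequencing budget across the lots, with independent cultures for each, and compare each lot with DMSO separately. Label the resulting gene lists by lot, and hold off scoring heart tissue for complex III arrest until step 7 supports that attribution.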